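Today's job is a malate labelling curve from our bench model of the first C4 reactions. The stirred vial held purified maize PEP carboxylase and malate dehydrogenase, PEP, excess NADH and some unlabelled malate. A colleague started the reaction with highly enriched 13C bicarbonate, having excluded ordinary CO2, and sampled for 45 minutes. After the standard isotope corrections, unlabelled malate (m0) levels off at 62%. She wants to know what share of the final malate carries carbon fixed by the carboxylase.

The usual calculation is 100 minus plateau m0, and its flaw is that it counts labelled malate regardless of how the label arrived. In a leaf, non-photosynthetic malate probably labels over minutes, making the plateau an upper bound on the C4 pool. There I would regress malate m0 on aspartate m0, in percent, over the first 20 s and take 100 minus the intercept.

But this vial contains two purified enzymes in one mixed solution. It has no organelles or side pathways to supply a second, slowly labelled pool. All the incorporated label entered through the carboxylase, which is exactly what she wants counted.

So I'll use the plateau: 100 − 62 = 38%. Multiplying final total malate by 0.38 gives the amount. I'll confirm that the last time points agree and report their scatter.

If she moves on to leaves, she should compare both estimates there, since evidence on the size of the gap is mixed. For this vial, the subtraction is enough.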